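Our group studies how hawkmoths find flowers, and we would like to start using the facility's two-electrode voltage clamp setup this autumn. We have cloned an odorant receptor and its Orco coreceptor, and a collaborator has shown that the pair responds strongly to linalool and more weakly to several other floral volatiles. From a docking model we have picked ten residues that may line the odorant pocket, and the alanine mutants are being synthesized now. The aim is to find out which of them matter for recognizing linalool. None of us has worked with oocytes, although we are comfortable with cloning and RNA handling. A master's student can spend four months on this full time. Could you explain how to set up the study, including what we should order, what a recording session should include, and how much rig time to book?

I would compare linalool concentration-response curves for wildtype and each mutant, all with Orco. Allow one month for training and wildtype, two for mutants and one for repeats. Book two consecutive days weekly, about 30 days overall, expecting six to ten curves daily once practiced.

You will need:

- Weekly deliveries of defolliculated Xenopus oocytes, ND96 saline and antibiotics.
- Constructs in an oocyte vector such as pGEMHE (tell the synthesis company now), and a capped RNA kit.
- Linalool matching your collaborator's stereochemistry, two weaker odorants chemically unlike it, DMSO and the Orco agonist VUAA1.
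- Capillaries, plus access to an injector and an 18 °C incubator.

Inject about 25 ng of each RNA and record three to five days later at −80 mV. Apply seven ascending concentrations around the wildtype EC50 for 20 seconds each, washing back to baseline, then finish with 100 µM VUAA1. This is a better positive control than concentrated linalool because it binds outside the mutated pocket. Extend the range for shifted mutants. Include same-batch wildtype, Orco-only and water-injected controls, aiming for six to eight cells per construct across three frogs. Prepare odorants daily in capped glass, match DMSO throughout and use PTFE tubing, because they evaporate and stick to plastic.

Your best candidates shift linalool potency while preserving VUAA1 responses, especially if other odorants are affected differently. Orco alone responds to VUAA1, so also test linalool-insensitive mutants with the weaker odorants at high concentration. These may depend less on the mutated residue, and a response absent from Orco-only cells shows that your receptor still works. Mutants that remain silent need a surface expression check or a gentler substitution.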